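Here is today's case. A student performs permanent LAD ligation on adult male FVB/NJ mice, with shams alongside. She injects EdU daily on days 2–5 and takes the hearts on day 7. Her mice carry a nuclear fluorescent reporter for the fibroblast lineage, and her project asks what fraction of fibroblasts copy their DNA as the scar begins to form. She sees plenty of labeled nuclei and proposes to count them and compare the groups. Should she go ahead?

You may remember that first-week injections can mislead us in these very mice. That happens when we are counting cardiomyocytes. Their DNA synthesis appears, on limited evidence, to peak around days 12–15, and even then only about half a percent of their nuclei label in the border and two percent in the infarct. Because each dose is available so briefly, an early schedule picks up a tenth of that or less.

But look at which cells she is counting. They are fibroblasts, and they proliferate most strongly in the first week. Her injections coincide with the event she cares about. So yes, she should go ahead with the hearts she has.

Let us walk through it. First, she samples each heart the same way, say five sections spaced 500 µm apart from the ligature down, so that she cannot favor the busiest patch. Second, she develops the EdU, counterstains the nuclei, and confirms that the reporter remains detectable. Her marker is nuclear, which helps her distinguish fibroblasts from the immune cells crowded around them.

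Third, with the slides coded, she outlines infarct, border and remote regions, and corresponding areas in the shams. Fourth, in each region she divides the nuclei positive for both reporter and EdU by all reporter-positive nuclei and multiplies by a hundred. Her relative counting error is about one over the square root of the number of positives, so a hundred positives gives roughly ten percent.

Finally, she compares the groups using one value per mouse for each region, expecting low labeling in the shams. If the injured hearts are clearly higher, she can read that at face value: infarction increased fibroblast DNA synthesis during days 2–5. She needs no later cohort to say so.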